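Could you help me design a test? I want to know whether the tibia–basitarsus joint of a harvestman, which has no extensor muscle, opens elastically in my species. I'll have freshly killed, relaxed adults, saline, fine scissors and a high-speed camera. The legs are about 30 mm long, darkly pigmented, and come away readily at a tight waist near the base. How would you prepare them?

You will be tempted to pull off a leg and call it pressure-free. Be wary of any baseline that is zero only by assumption, because a small leftover can produce a convincing signal. In brain tracing, cells whose tracer receptor is nominally switched off can apparently make just enough to become labelled, and are mistaken for connected neurons.

Your leftover would be hemolymph shut in by that waist. Folding the joint could pressurize it, and you would record the rebound as elasticity. Spirostreptid millipede legs probably work this way: they recoil briskly after detachment, but take seconds once the narrow coxa is removed. I can't say whether your animal does the same, and it may well have a real spring.

I would therefore open the leg in stages, filming equal bends throughout. Start with it attached, then detached, noting trial order because gradual slowing may mean leakage. Snip off the waisted base and watch for an abrupt loss of speed. Then cut through the middle of the segment on each side of the joint, and leave both ends unsealed. Quick extension in that last preparation is your evidence for elasticity. If only the closed leg is quick, report that local pressure is the probable cause.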